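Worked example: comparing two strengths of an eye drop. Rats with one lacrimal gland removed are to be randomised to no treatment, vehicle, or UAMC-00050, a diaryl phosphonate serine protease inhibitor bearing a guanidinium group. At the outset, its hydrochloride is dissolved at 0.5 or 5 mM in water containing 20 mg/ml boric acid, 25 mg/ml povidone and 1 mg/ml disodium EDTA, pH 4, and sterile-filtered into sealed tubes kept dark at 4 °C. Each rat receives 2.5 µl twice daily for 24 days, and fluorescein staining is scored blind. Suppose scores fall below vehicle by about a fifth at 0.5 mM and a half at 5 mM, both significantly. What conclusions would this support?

Diaryl phosphonates inhibit serine proteases by reacting with the active-site serine, which displaces a phenol group and leaves the enzyme covalently blocked. The guanidinium group directs the compound towards trypsin-like enzymes. Fluorescein marks damaged corneal epithelium, so lower scores mean less surface injury in these tear-deficient eyes.

Water can attack the same phosphonate ester, which raises the question of whether the drops lose strength over 24 days. That hydrolysis is mainly driven by hydroxide, however, and at pH 4 its concentration is roughly a thousand times lower than at neutrality. Refrigeration slows the reaction further, so little loss is expected. Any modest decay would also remove a similar fraction from both solutions, preserving the tenfold difference, and would tend to understate the benefit. It would not explain these results.

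The comparison with vehicle accounts for wetting, povidone lubrication and the acidic formulation, while randomisation and blind scoring protect against biased allocation and assessment. The untreated group shows separately what the vehicle itself does.

The results therefore support the conclusion that UAMC-00050 reduces corneal surface damage in this rat model at both strengths, in a pattern consistent with dose dependence. The doses are 1.25 and 12.5 nmol per drop, and a direct comparison of those two groups provides the formal test of their difference. With about a 50% reduction against 20%, the 5 mM drop is the one to take forward.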